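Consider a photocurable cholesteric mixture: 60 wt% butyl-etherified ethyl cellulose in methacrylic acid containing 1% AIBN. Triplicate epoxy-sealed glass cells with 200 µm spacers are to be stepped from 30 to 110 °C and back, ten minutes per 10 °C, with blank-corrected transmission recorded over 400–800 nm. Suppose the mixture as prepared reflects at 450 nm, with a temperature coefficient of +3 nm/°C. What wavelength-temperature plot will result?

If we use only the temperature coefficient, we draw a reversible line from 450 nm at 30 °C to 690 nm at 110 °C. That requires the mixture to stay chemically unchanged. Solvent loss should be small, since the cells are sealed and methacrylic acid boils near 160 °C.

But AIBN also initiates polymerisation thermally, even in darkness. Its half-life is roughly five hours at 70 °C, an hour or so at 80 °C and under ten minutes at 100 °C. We therefore decompose about 2% during the 70 °C hold and nearly 10% during the next. That supplies ample radicals to consume the limited oxygen and inhibitor and polymerise concentrated methacrylic acid. The resulting glassy polymer will lock the helix.

We should see an initial rise of about 3 nm/°C, followed by a plateau beginning around 70–90 °C, at roughly 570–630 nm. Shrinkage may shift the band somewhat blue, and phase separation may broaden or obscure it. On cooling, we get a nearly flat trace that does not return to 450 nm, in all three cells. To measure the reversible curve, we should omit AIBN and retain inhibitor, or use a thermally stable photoinitiator protected from activating light.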